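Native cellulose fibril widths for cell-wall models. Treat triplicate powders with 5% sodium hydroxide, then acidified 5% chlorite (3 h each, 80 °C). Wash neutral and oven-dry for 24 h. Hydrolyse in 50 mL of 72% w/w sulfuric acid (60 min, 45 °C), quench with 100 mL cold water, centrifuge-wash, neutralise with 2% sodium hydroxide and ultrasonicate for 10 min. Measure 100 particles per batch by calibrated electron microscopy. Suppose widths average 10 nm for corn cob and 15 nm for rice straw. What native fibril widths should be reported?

The obvious reading is that native fibrils are 10 nm wide in corn cob and 15 nm wide in rice straw. Calibrated microscopy of 300 particles per material should describe the recovered particles well, but assigning those widths to the cell wall requires the fibrils to have survived preparation unchanged.

The acid step breaks that assumption. Cellulose nanocrystals are usually prepared with about 64% sulfuric acid, which leaves crystalline regions largely intact. At 72%, the strength used to dissolve cellulose in lignin analysis, the crystals themselves swell and dissolve. An hour at 45 °C should dissolve most of the cellulose and cut its chains extensively. The quench then lowers the acid to roughly 30% by weight, allowing surviving chains of sufficient length to precipitate, typically as cellulose II. The particles are therefore likely to be largely regenerated material, with widths set by hydrolysis, precipitation and sonication. Removing the matrix and oven-drying can also fuse neighbouring fibrils, so any undissolved remnants would be unreliable guides too. Treating both plants identically does not preserve their ranking, because dissolution erases the dimensions being compared.

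For native widths, examine mildly extracted, never-dried walls by electron or atomic force microscopy, supported by X-ray scattering. Individual microfibrils would be expected to be roughly 3 nm across.

No native fibril widths can be reported from this preparation. Record 10 nm and 15 nm only as widths of acid-processed particles, and keep them out of the cell-wall models.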